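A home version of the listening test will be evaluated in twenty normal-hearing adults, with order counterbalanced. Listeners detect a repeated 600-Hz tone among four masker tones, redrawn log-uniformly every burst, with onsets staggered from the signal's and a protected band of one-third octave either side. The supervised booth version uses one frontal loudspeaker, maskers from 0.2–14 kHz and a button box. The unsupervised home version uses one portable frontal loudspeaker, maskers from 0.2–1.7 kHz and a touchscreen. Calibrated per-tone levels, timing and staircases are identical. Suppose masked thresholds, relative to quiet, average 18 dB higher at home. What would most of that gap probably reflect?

The two versions differ in setting, hardware and masker range, so the gap cannot be assigned to home testing by default. Household noise is an unlikely main cause because thresholds are expressed relative to quiet. Steady background noise would raise the quiet threshold at least as much as the masked one, tending to shrink the difference. Distraction and the touchscreen could add lapses, but these would also affect the quiet measurement, and order is counterbalanced. A few decibels from these sources is plausible, whereas 18 dB across twenty adults is not easily explained.

A portable loudspeaker could distort low maskers, placing harmonics of tones near 200 or 300 Hz on the signal. However, only a minority of draws would do this, and at moderate levels the products should be weak. Room reflections could blur the staggered onsets somewhat, but both versions use a single frontal source, so no spatial separation cue is lost.

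The masker range changes the task itself. The booth range spans about 6.1 octaves and the home range about 3.1. Removing the protected two-thirds of an octave leaves 5.5 and 2.4, so the same four tones are packed about 2.3 times more densely at home. On average, 2.2 tones per burst fall within an octave of the signal, against one in the booth, where many are too high to compete with it.

That crowding adds only about 3.5 dB of average nearby power, and the protected band limits direct overlap in the cochlea. Its perceptual effect can be much larger. Detection depends on hearing the repeated 600-Hz tone as a separate stream, and frequent neighbours of similar pitch make that stream harder to isolate.

Most of the gap therefore probably reflects greater informational masking from the narrower masker range. Confidence is fairly high in that attribution, though lower in its exact share. Adding a booth condition with 0.2–1.7 kHz maskers would separate it from any true effect of testing at home.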